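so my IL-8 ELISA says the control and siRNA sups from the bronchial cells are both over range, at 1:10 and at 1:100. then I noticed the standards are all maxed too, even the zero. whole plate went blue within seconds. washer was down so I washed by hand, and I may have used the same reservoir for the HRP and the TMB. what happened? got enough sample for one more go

The shared reservoir is almost certainly the culprit. Even a trace of HRP turns TMB blue, which explains the instant colour in every well, including the zero. Poor hand washing is the runner-up. Either way, those readings say nothing about your IL-8 levels.

Before using any sample, put some TMB in a clean tube and check that it stays colourless. Replace it if it's blue or you poured leftovers back into the bottle. Then run a strip of standards and zeros with fresh tips and separate, new reservoirs. If the zeros stay clear and the curve develops normally, you're ready. If they go blue with clean TMB, check the washing and HRP dilution, then try fresh reagents.

By hand, wash five times with about 300 µl per well, soaking for 30 seconds and tapping out firmly on clean towels each time, especially after the HRP. Pour the TMB just before use and check its colour in the reservoir.

For the real run, use 1:2, 1:10 and 1:100 in duplicate if volume allows, since you still don't know the range.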